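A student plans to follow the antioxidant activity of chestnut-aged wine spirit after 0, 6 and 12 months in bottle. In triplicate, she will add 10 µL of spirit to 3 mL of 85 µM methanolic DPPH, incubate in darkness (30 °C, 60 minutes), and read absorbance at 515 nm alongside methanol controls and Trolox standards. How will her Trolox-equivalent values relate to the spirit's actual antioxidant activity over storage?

Suppose we finish with tight triplicates and a straight Trolox line, yet misjudge what storage did. Working backwards, we first ask whether the reagent ran out. We have 255 nmol of DPPH, enough for about 13 mM Trolox equivalents in the spirit. A rich chestnut extract could approach that, but we would see the bleaching and dilute, so this shouldn't fool us.

The step our controls can't see is equating bleaching with antioxidant activity. Trolox finishes reacting within minutes. Gallic acid and ellagitannins react strongly but have slow secondary stages, while vanillin and similar phenols barely register. Sixty minutes captures much of the slow chemistry, but another oxidant or solvent would still weight these compounds differently, plausibly shifting the total by tens of percent or more. That bias would cancel over time if composition stayed fixed, but tannins hydrolyse and oxidise in bottle, and the net yearly change is probably modest enough for this to matter.

We should therefore expect a repeatable index of DPPH scavenging under these conditions, with no fixed conversion to overall activity. It should reveal a large loss of phenolics, but a small trend could differ in size or direction by assay. We would add ABTS and FRAP at each time point before claiming anything broader.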